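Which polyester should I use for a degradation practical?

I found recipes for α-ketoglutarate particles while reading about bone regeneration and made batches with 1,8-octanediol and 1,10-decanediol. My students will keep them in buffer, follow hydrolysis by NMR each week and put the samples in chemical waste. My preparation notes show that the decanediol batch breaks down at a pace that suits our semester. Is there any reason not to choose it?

Use the decanediol batch, since its timing fits your course. The reason to prefer octanediol arises when particles are given to bone-forming cells. Those cells take them up and receive the diol along with the α-ketoglutarate, and decanediol particles can suppress differentiation. Your samples go from buffer to spectrometer to waste, so cellular tolerance has no bearing on the choice.

Give everyone the same particle mass, hold pH and temperature constant, and quantify released α-ketoglutarate against an internal standard. Include a time-zero sample to account for leftover monomer.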